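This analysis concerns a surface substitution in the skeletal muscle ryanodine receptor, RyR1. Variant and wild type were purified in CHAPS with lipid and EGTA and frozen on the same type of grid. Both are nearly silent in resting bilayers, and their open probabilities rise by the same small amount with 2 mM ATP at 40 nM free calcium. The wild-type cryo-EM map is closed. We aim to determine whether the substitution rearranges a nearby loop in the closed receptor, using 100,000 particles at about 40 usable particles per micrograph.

The natural first choice is to expect a closed variant, collect enough images for one state, and compare the map with closed wild type. We will follow that course.

It can fail when a mutation sensitizes the channel. CHAPS with lipid appears to favor opening, and a receptor with a weakened closed state can then be mostly open on the grid despite silent resting recordings. The warning is a much stronger response than wild type to mild stimulation. This variant responds to ATP just as wild type does, and wild type is closed in this preparation. There is therefore no sign of the sensitization that would let the detergent tip the balance.

The work will proceed in five steps.

1. We will calculate the collection size as N/(p × f), with N the particle target, p the usable particles per micrograph, and f the closed fraction. Taking f as approximately one gives 100,000/(40 × 1) = 2,500 micrographs, to which we will add our usual allowance for poor ice.

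2. We will apply the wild-type procedures for motion correction, contrast transfer function estimation, picking and classification, discarding damaged particles by the same criteria.

3. We will refine the variant map and confirm its state from the inner helices and gate radius during routine model validation.

4. We will refine the region around the substitution locally in both datasets, filter the maps to a common resolution, and align the closed models on the surrounding domain.

5. We will report a loop displacement only where density supports both models. Weak density will be described as unresolved.

No additional collection for a rare closed class, or modulator to populate one, is planned. The result will be presented as a comparison of two closed structures.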